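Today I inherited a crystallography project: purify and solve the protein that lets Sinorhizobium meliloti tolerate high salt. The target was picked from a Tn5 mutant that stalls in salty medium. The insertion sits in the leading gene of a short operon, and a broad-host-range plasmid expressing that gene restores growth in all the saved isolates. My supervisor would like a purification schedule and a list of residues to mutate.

Before spending months on this protein, I want to know what those isolates actually express. Tn5 could have cut off transcription of the later genes. The plasmid shares sequence with the locus, so it could have crossed in behind Tn5 and revived them. I might then crystallize the neighbor of the protein we want. Even independent isolates could all behave this way. Little is known about how common that is, and recombination is only the inferred cause, but checking is cheap.

I will repeat the salt assay with wild type, mutant, vector-only and rescued cells, harvesting RNA from each flask to quantify operon genes absent from the plasmid. On rescued-cell DNA, I will run vector-to-chromosome PCR for integration and PCR from beyond the cloned fragment for repair.

If tolerance returns without the later transcripts, I will start purification. If the transcripts return too, the target is still possible but unproven. I would then request an unmarked in-frame deletion, complemented at a remote site with little shared sequence, and recheck expression before choosing residues.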